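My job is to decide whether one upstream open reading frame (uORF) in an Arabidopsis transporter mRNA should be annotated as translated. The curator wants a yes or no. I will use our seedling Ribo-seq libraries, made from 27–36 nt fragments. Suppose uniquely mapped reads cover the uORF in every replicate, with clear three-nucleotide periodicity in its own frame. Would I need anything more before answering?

The fragment range makes me pause, because Arabidopsis ribosomes also leave footprints of about 21–25 nt, and these libraries exclude them. They can be enriched near start codons, so a short uORF probably loses proportionally more signal than its main ORF, although the difference may be small. Labs recover different amounts of them, usually a minor share. If I were asked for a uORF-to-main-ORF ratio, I would collect about 20–38 nt and compare the ratio from all footprints with the one from 27–36 nt reads.

But the curator only wants to know whether translation happens. Periodic long footprints are positive evidence of that, and recovering more footprints would not take them away. I can make the call in the ordinary way.

First, I will confirm the uORF's start and stop coordinates, and make sure it does not overlap a main coding exon in another isoform. Otherwise I could credit it with a different ORF's ribosomes.

Second, I will verify the P-site offset for each read length on annotated coding sequences, so that the frame assignment is independent of my candidate.

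Third, I will plot P-sites along the leader and tally the three frames within the uORF. The pattern should extend across several codons, since one tall peak would be much weaker evidence.

Fourth, I will run our usual periodicity test on each replicate and save the plots with the annotation record.

Finally, I will describe the evidence, including the tissue and read lengths, and word the entry as a statement that ribosomes translate this uORF in seedlings. It needs no estimate of how heavily they occupy it.

Given reproducible in-frame coverage like that, I will answer yes from the existing libraries.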